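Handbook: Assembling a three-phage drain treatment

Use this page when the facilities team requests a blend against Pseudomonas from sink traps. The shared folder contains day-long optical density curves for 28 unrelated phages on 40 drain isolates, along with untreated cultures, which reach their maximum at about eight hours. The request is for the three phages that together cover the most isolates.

1. **Build the coverage table from the entire 0–24 hours.** Stopping when controls plateau hides phages that lyse later, which could exclude your best component.
2. **Count an isolate as covered when its treated/untreated curve area ratio is below 0.8.** Check that control noise cannot produce this value.
3. **Log speed separately,** as the time that cumulative ratio first passes below 0.8, so delay is not confused with resistance.
4. **Select the trio covering the most isolates, retaining slow members.** Inspect their curves and confirm by plating, because evidence on late lysis is sparse.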